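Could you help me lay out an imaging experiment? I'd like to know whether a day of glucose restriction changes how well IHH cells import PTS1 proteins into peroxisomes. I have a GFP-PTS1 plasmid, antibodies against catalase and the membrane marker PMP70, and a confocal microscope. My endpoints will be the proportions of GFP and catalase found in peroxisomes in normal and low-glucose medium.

Keep your IHH cells and run the standard localization assay. This line calls for extra care when the question involves PTS2 import, plasmalogens or phytanic acid α-oxidation, because one stock, and possibly others, lacks the receptor PEX7. Both of your cargoes use the PTS1 route, which works even in that stock, so their puncta mean what you expect.

1. Seed matched coverslips and transfect with a modest amount of GFP-PTS1, since heavy expression can leave excess reporter in the cytosol.
2. Apply normal or low-glucose medium for a day, starting soon after transfection so that most reporter is made during treatment.
3. Fix all coverslips together, stain for catalase and PMP70, and image with identical, nonsaturating settings.
4. Outline peroxisomes using PMP70. For each cargo, subtract background and divide the signal within those outlines by the whole-cell signal.
5. Compare cells of similar GFP brightness, and repeat with independent cultures.

Read a reproducible fall in the peroxisomal fraction as evidence of reduced PTS1 import, and start with the reagents you already have.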